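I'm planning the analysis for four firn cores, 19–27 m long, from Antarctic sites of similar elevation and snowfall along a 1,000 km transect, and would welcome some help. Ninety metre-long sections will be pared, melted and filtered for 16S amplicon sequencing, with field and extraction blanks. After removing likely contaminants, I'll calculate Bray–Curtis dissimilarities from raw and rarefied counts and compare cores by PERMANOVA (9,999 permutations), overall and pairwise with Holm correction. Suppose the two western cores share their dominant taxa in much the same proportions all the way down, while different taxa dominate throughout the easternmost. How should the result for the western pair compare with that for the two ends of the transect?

Bray–Curtis is driven mainly by abundant taxa, so I expect two sections from different western cores to be about as alike as two from the same core. Sections from opposite ends should be much further apart.

I do wonder about spread, since PERMANOVA can respond when one core is simply more variable. To mislead me here, that would have to account for most of the separation. But different taxa dominate throughout the eastern core, which is a real shift in average composition, and 19 to 27 sections per core is reasonably balanced. I'd report PERMDISP and an ordination without expecting them to overturn it.

Could handling create the pattern? Paring removes drilling contamination but adds blade contact, melting may burst fragile cells, filters pass free DNA, and extraction and PCR reagents add DNA and favour some taxa. Shared background could make two very low-biomass cores look alike, but it would have to supply their dominant taxa, which the blanks should expose. Uneven sequencing totals also affect raw-count distances, and the rarefied comparison covers that.

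Finally, neighbouring sections aren't fully independent, so free permutation can make p-values optimistic. That could matter for a marginal western difference, but hardly for turnover along an entire core. With one core per site, I'd keep the conclusion about these cores.

I expect the western pair to give a small pseudo-F and R², overlapping in the ordination and quite possibly nonsignificant after correction, although a slight consistent difference could still reach significance. The two ends should give a much larger pseudo-F and R², probably at the permutation floor of p = 0.0001, or about 0.0006 after Holm correction over six pairs. Raw and rarefied counts should agree on that ranking, and I'd compare the pairs by R² and mean dissimilarity.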